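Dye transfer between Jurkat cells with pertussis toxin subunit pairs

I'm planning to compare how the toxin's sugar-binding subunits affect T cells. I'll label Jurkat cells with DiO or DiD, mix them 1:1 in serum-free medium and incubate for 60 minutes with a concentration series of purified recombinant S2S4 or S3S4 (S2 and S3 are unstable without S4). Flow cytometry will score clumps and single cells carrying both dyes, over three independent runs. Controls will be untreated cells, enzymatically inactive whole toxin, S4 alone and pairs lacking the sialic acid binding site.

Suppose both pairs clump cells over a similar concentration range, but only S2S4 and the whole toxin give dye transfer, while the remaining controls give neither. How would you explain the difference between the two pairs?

Clumping requires folded subunits that bind surface sugars and bridge cells, whereas dye transfer requires a further step in which membrane passes between them. A defective S3S4 preparation might miss that step, but it should also clump poorly. S3S4 clumps at similar concentrations to S2S4, while S4 alone and the binding site mutants do nothing, so misfolding is an unlikely explanation.

The difference most plausibly reflects the distinct sugar preferences of S2 and S3. Both pairs bind sialylated receptors well enough to agglutinate cells, but S2S4 engages particular receptors in a way that also triggers membrane exchange. Transfer by inactive whole toxin shows that this does not require ADP-ribosylation.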